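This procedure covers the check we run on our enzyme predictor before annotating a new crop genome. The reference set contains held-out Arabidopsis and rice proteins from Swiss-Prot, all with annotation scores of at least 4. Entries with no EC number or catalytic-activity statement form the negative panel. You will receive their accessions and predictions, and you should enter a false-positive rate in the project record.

1. Grade the whole panel from names, families, Gene Ontology terms and cautions, with predictions hidden. Well-annotated proteins can be enzymes despite empty EC fields.
2. Screen for pseudoenzymes, inhibitors and noncatalytic subunits first, because their names mislead. Then assign enzyme (explicit catalytic annotation), likely enzyme (indirect evidence), nonenzyme (established noncatalytic role, nothing catalytic) or uncertain.
3. Compare positive-call rates between grades. An excess in the enzyme grades points to faulty labels, while flagged nonenzymes are probably predictor errors.
4. Record the panel-wide rate and the nonenzyme rate, including and excluding uncertain proteins, because clear nonenzymes may be easier.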